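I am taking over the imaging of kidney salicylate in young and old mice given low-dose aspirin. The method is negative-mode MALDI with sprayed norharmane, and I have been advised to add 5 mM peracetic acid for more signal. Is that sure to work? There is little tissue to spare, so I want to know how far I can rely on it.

Yes, 5 mM raises salicylate signal in mouse kidney with this method, including kidney from aspirin-dosed animals. For spotted salicylate, the increase is around 1.5- to 3-fold. That figure does not tell me whether every pixel will clear background at our low dose.

What I can easily get wrong is the amount. At 1 mM I would gain almost nothing, and at 10 mM I would be left with half the plain signal at best. Scouting at 1, 10 and 100 mM would waste tissue and miss the benefit.

I can check my preparation on undosed kidney and spare the study samples. I will dry equal 1 mM salicylate spots on adjacent sections, then apply fresh 10 mg/mL norharmane with or without the additive, in three sprays apiece. If raw m/z 137.02 intensity fails to rise beyond the scatter, I will check the stock's strength and then try 2, 3.5 and 7 mM, with plain matrix as my fallback. With the rise confirmed, both age groups get a tightly controlled 5 mM.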